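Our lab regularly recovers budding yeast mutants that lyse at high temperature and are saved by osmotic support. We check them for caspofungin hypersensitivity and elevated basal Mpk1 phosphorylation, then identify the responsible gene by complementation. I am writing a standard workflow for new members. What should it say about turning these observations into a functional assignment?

Have it require evidence that separates a failing wall from an overpressurized cell. Glycerol buildup can reproduce your whole checklist even when the wall has been strengthened, and complementation identifies only the gene.

Everyone should record three results before assigning a function. The first is a digestion curve, A600(t)/A600(0), for washed log-phase cells in water, starting near 0.7 with Zymolyase 20T at 150 µg/ml. Wild-type and enzyme-free samples belong in every run. The second is density-normalized intracellular glycerol from unstressed cultures, with fps1Δ as the high standard. The third is whether the original phenotypes persist after deletion of both GPD1 and GPD2. Do not accept a single deletion, which can miss suppression.

Send a mutant for wall studies when it digests quickly, has normal glycerol and remains sick. Send it for glycerol production and export studies when it digests slowly, is rich in glycerol and recovers. Anything else stays recorded as "wall stress, cause unresolved." Enzyme resistance alone settles nothing, since real wall mutants sometimes acquire it through remodeling.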